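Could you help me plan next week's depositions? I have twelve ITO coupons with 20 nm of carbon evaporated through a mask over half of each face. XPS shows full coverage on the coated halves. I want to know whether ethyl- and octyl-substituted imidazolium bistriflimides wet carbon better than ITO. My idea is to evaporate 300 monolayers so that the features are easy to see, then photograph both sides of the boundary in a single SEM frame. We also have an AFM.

Establish how much liquid the carbon survives by examining it after deposition. These salts can dislodge a coating like yours by around 200 monolayers, so at 300 your "carbon" droplets might rest on ITO, whatever the earlier spectra showed.

1. Give each liquid a series of 25, 50, 100, 150, and 200 monolayers. Put separate bare ITO in every run and leave two coupons undosed.

2. Search gaps and pinholes at 20,000–100,000× for oxide grains or receding carbon. Include the octyl films, which can look continuous yet contain holes with nanodroplets on ITO.

3. Scan doubtful spots by AFM for a drop matching the coating thickness.

4. Abandon the boundary photograph. Liquid can creep beneath the carbon there, and droplets on the adjacent ITO can be enlarged.

5. Compare coating interiors with the separate controls at a shared dose below any damage, probably 50–100 monolayers.

These dose limits rest mainly on qualitative imaging, so trust your own micrographs. Also, if a film gives way to droplets on intact carbon, they may be sitting on a wetting layer.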